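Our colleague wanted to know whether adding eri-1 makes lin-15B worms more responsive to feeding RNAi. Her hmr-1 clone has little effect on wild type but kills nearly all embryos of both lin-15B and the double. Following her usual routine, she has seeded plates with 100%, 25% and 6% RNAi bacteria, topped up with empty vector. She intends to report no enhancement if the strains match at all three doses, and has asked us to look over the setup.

Reseed at 100%, 85%, 75%, 67% and 50% RNAi culture, using density-matched bacteria. A weak clone may barely clear the threshold for lethality, so losing a third of the dose can erase most of the phenotype. At 25%, both strains could hatch normally despite a real difference. Select the strongest mixture leaving lin-15B at roughly 5–20% lethality, which gives ample room for an increase, and compare the double with both parents on that batch. This range is extrapolated from sparse evidence on another clone, so go lower if lethality persists at 50%.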